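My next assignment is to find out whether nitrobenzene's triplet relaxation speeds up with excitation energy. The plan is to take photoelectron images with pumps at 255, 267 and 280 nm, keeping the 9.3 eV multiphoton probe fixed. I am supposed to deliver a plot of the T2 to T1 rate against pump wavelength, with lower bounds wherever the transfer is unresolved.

Those bounds would assume that my probe sees T2. At 267 nm, imaging misses a step that takes about five picoseconds in solution, so I could end up plotting a detection failure as a fast rate.

I need transient absorption at each pump wavelength first. I'll cover 340–750 nm in hexane and isopropanol, beginning at 10 mM, and label all resulting rates as solution values.

No extra component would leave fast transfer plausible. Bands that slide or narrow would make me fit cooling, since the step might lie entirely within T1. A matched fall and rise with steady shapes would favor an intermediate, and I'd calculate its ionization channels. If those need more than 9.3 eV, I'd try extreme ultraviolet and watch high binding energies.

Can I count on that working? No. It exposes picosecond dynamics in 2-nitrophenol under different pumping, but success with nitrobenzene is an open question. I'll start with absorption, withhold the bounds, and request extreme ultraviolet time only if both the spectra and the calculation suggest a hidden state.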